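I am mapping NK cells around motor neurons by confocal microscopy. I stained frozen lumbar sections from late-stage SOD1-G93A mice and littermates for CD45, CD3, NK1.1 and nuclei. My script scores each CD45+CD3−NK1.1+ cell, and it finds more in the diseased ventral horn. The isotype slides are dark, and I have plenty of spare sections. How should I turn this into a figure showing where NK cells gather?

The diseased ventral horn is crowded with reactive microglia and other myeloid cells, and none of your channels excludes them. They can be NK1.1-positive in this model. Microglia also upregulate Klrb1c, which encodes NK1.1, so your antibody may be binding correctly to cells that are not lymphoid at all. Dark isotype slides cannot settle that.

Establish identity before mapping:

1. Stain spare sections for NK1.1, NKp46, CD3 and nuclei, with Iba1 and F4/80 as myeloid markers. Include spleen to prove that NKp46 staining works.
2. Classify cells as myeloid or nonmyeloid in z-stacks with the NK1.1 channel hidden. Bright CD45 does not rule out a macrophage.
3. Score NK1.1 against each class's own background, and calculate positive cells per tissue volume for each mouse.
4. Map nonmyeloid CD3−NKp46+ cells separately. Use CD49b and CD49a to distinguish NK cells from type 1 innate lymphoid cells.

Claim NK accumulation only if it survives these steps, remembering that NKp46-low cells may be missed. Results differ among laboratories, so test myeloid expression in your colony by measuring Klrb1c in sorted cells.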